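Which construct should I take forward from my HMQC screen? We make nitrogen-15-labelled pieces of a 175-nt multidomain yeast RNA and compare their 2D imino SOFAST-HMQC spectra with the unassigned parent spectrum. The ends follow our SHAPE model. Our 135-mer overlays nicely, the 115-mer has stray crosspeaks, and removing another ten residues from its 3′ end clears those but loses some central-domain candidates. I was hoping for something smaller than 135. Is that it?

Best answer: Make the nine lengths between your 105-mer and 115-mer, keeping the 5′ end fixed and adding one residue at a time. Both have failed, but they may enclose a good construct. The longer could carry a dangling strand that pairs wrongly, while the shorter could lack a residue needed for a distant contact. The usable window may be one nucleotide wide, and SHAPE will not reliably locate it. A second spectral dimension improves resolution but changes none of this folding behaviour.

Also fill out a coarse series at 10-nt intervals from both ends, then cross the forward and reverse primers to get unequal deletions. Go below 105, because native structure can reappear after several bad lengths.

Under identical conditions, require no stray crosspeaks and a complete core set. Tentatively, that set includes any parent crosspeak seen in a still shorter construct. After settling the 3′ end, try trimming the 5′ end, then compare imino NOESY spectra with the parent and test function if possible.

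Support for this behaviour is limited, and matching iminos cannot prove identical tertiary structure.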